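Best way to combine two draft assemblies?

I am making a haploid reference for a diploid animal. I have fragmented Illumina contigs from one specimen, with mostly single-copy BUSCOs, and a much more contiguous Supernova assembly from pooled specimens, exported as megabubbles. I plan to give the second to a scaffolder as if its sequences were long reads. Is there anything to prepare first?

A megabubbles export writes out both haplotypes wherever the genome was phased. A scaffolder can place these as different loci, so you should predict duplication from your most redundant input, even when it is only the guide. Despite your clean contigs, many or most complete BUSCOs could come out falsely duplicated.

The essential preparation is replacing the guide.

1. Assemble linked reads from a single specimen, export with `--style=pseudohap2`, and use only one of the two outputs. Whether re-exporting a pool is enough remains untested.
2. Screen that output for leftover alleles. Examine BUSCO duplication, map reads to find half-depth regions, and compare its length, omitting scaffolds below 250 bp, with a k-mer estimate from one specimen.
3. If you find haplotigs, apply Purge Haplotigs and repeat the screen.
4. Scaffold, then compare length and BUSCO duplication with your starting contigs.

Evidence across scaffolders is thin. One that never imports or repeats sequence should add no copies, and step 4 lets you verify how yours behaves.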